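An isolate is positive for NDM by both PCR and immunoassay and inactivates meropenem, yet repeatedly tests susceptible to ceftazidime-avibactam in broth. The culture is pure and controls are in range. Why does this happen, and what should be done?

The likeliest cause is too little available zinc in the broth. NDM needs zinc, some strains need more than standard broth supplies, and routine controls won't reveal this. Alternatively, expression may be weak, or some cells may have lost the plasmid, even in a pure culture.

First check with an eCIM that EDTA blocks the meropenem inactivation. If it doesn't, a serine carbapenemase may be masking either active NDM or a broken NDM gene.

Using one suspension, repeat the MIC in replicate with and without added zinc sulfate (several concentrations from 0.07 to 0.17 mM, for investigation only), set up an agar disk test, and include growth controls and a known NDM producer. Resistance restored by zinc implicates the broth, though another brand may do the same. If nothing shifts, active NDM is still possible, so test several colonies for NDM and repeat from growth beside a meropenem disk. Refer persistent discrepancies for reference MICs and sequencing.

Meanwhile, report ceftazidime-avibactam as resistant, because avibactam does not inhibit NDM. Alert the clinician and infection control, and test aztreonam-avibactam or cefiderocol.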